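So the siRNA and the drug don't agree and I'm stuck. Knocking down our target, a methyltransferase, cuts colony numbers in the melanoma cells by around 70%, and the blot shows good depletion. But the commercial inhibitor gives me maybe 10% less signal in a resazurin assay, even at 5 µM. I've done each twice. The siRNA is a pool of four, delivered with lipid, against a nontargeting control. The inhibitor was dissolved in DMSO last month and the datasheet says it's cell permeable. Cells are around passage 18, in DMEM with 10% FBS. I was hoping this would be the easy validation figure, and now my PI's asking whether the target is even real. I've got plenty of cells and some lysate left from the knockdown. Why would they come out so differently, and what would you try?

My best bet is that the assays explain the gap. Colonies reflect 10 to 14 days of growth, whereas resazurin is usually read at three, and many methyltransferase inhibitors need a week or more because existing marks must dilute out through division. It's too early to doubt the target.

I'd work through these in order:

1. The exposure may be too short. Run the inhibitor in your colony assay at 0.05 to 5 µM with matched DMSO, refreshing every three days.
2. The drug may not be inhibiting the enzyme in your cells. Blot for the substrate's methyl mark after three and six days, with your leftover knockdown lysate as the benchmark (histone marks need whole-cell or acid extracts). If only knockdown lowers it, try fresh compound or an unrelated inhibitor.
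3. The siRNA effect may be off target, even with good depletion. Test all four individually, looking for at least two whose colony loss tracks knockdown, then confirm by rescue with siRNA-resistant cDNA or by CRISPR.
4. The cells may need the protein but not its activity. Suspect this if the drug removes the mark but spares colonies, and compare rescue by wild-type and catalytically dead enzyme.

Start the colony assay and blot together, and you should have something firm for your PI in about two weeks.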